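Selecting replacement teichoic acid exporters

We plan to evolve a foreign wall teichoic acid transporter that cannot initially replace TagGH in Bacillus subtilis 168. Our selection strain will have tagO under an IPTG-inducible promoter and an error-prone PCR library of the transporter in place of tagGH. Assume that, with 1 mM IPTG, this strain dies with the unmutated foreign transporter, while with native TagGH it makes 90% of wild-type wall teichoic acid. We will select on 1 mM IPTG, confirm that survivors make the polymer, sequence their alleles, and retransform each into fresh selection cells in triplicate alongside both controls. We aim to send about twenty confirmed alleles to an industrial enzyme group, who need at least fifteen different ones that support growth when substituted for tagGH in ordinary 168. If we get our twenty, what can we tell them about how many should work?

Your twenty alleles will all have been confirmed with tagO under an artificial promoter, whereas the recipients will use its native one. That matters because TagO controls how much undecaprenyl phosphate enters the teichoic acid pathway. A poor exporter kills largely by leaving that carrier trapped in intermediates, starving peptidoglycan synthesis. If your construct supplies less TagO, or responds differently to wall stress, it could protect a mediocre transporter that would fail in ordinary 168.

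The cruder escapes are well covered. Cells that shut off tagO can survive without export, but they would fail your polymer test. Suppressors elsewhere in the chromosome should be left behind when you retransform the allele alone. Death with the unmutated transporter also shows that the selection demands a real improvement. I would be confident that your confirmed alleles are better exporters.

The 90% figure is encouraging, because it rules out a pathway running at a trickle. However, it measures finished polymer when export is efficient. Wall content need not rise in proportion to TagO activity, so a small shortfall in polymer could conceal a larger difference in how fast precursors are committed. It also doesn't tell you how much your mutants export, since they need only make enough to survive and score positive.

Whether that gap matters depends on how close the alleles are to the survival threshold. Strong ones should transfer, but a first round of error-prone PCR on a nonfunctional parent may well yield many that barely suffice. These would share the same weakness and could fail together. Triplicate retransformation into the selection strain would not expose it, and you can afford only five failures.

So you can tell them that you have twenty alleles that work at nearly normal pathway output, and that you are hopeful many will transfer, but you cannot yet promise fifteen. Before shipping, substitute each distinct allele for tagGH in ordinary 168, alongside the native and unmutated controls. Verify that native tagGH is gone, and count an allele only if polymer-producing transformants arise readily, since rare colonies may carry suppressors. That is about one more round of transformations, and it gives you an actual number to quote.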